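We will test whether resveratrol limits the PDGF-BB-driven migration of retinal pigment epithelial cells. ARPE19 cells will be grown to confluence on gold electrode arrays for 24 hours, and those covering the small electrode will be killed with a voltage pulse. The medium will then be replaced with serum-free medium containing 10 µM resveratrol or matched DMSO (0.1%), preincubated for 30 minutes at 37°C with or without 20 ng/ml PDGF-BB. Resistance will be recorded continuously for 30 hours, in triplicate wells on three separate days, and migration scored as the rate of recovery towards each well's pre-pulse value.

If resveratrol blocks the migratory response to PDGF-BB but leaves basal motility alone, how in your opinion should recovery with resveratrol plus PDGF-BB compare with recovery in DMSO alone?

Let's start at the electrode. The pulse kills the cells on the gold, and resistance returns as neighbours crawl over it. The weak measuring current should disturb neither cells nor drug. Changing medium removes debris and serum and briefly shifts temperature and pH, so we may never regain exactly the pre-pulse value, but every well shares that offset. DMSO at 0.1% is mild and matched.

Could resveratrol simply sicken the cells? It can oxidise in medium, generating some peroxide, and without serum more of it is free. To mislead us, it would have to impair spreading or attachment within 30 hours. Confluent ARPE19 cells are fairly resistant to oxidants, and 10 µM is generally tolerated, so that is unlikely. Our resveratrol-only wells would reveal it by lagging behind DMSO.

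We might also lose some PDGF-BB to plastic during the serum-free preincubation, but that affects both PDGF arms, and faster recovery with PDGF-BB alone confirms that enough remains.

So we expect resveratrol plus PDGF-BB to recover at about the same rate as DMSO alone, as should resveratrol alone, with PDGF-BB alone faster than all three. Basal motility will still cover the electrode, so the trace should keep rising.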